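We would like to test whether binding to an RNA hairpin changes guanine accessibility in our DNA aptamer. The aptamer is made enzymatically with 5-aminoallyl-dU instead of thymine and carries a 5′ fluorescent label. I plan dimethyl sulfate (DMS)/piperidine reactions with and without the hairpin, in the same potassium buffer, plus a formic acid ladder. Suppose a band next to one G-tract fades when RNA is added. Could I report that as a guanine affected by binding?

You can only once the sequence shows that the band belongs to a guanine. Aptamer DNA made your way breaks at aminoallyl-dU residues in both the DMS/piperidine and formic acid/piperidine reactions. A modified residue beside a G-tract therefore resembles one more guanine, and finding it in the ladder too proves nothing about its identity. Miscounting it would also misplace the changes further along the strand.

Start by flagging all substituted positions on your sequence. Run a ladder prepared from that same aptamer, and match its bands to A, G and aminoallyl-dU. Match the DMS bands to G and aminoallyl-dU. Leave space for a band at each flagged position, but don't force a match if one is missing.

Now compare the free and RNA-bound samples. If your fading band maps to aminoallyl-dU, record it separately. Whether those bands respond to binding isn't established, so keep it out of your accessibility map. If it maps to G, report it as a guanine that becomes less accessible when the hairpin is present.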